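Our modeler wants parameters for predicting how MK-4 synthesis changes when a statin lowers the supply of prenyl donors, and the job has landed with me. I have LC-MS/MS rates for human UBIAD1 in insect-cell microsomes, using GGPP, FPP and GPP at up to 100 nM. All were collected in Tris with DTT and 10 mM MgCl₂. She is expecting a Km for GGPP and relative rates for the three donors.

If I fit these rates as they stand, her model will inherit a buffer effect. Added Mg²⁺ pushes microsomal UBIAD1 in opposite directions: GGPP conversion is fastest with none, while FPP and GPP conversion climbs through 30 mM. The family's usual supplement would make MK-4 look like too small a share of the output.

So I first need new rates for every donor at 0, 0.1, 1, 10 and 30 mM MgCl₂, in 100 mM Tris-HCl at pH 8.5 with 1 mM DTT. The MK-4 shortfall is 1 − (rate with supplement / rate without). Then I can run GGPP kinetics at its best magnesium level. The expected apparent Km of roughly 175 nM is an extrapolation, so my concentrations must extend well beyond it.

She will get matched-buffer rates and individually optimized rates, each tagged with its magnesium, to see whether her prediction survives both. Neither set automatically represents a cell. The pattern is not consistent across labs either, so I will check magnesium and pH for any preparation that feeds the model.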